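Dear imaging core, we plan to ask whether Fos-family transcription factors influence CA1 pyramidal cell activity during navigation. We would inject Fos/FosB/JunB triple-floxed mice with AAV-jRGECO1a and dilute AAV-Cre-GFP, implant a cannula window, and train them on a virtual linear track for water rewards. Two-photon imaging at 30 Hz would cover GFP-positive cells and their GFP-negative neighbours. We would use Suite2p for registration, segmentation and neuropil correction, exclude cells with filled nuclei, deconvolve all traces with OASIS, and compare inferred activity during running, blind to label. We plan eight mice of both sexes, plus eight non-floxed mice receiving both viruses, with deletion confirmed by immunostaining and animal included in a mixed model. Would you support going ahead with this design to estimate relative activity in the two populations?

Your activity estimate comes from calcium-dependent red fluorescence, so I am considering what else could separate the two populations. Green signal leaking into the red channel, Cre toxicity and competition between the viruses could all alter apparent event sizes in GFP-positive cells. The non-floxed mice receive both viruses and should reveal those effects. Neuropil correction and exclusion of filled nuclei address contamination and unhealthy cells, while comparing neighbours during running keeps behaviour matched.

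Deletion might also change the calcium signal produced by each spike, which the non-floxed animals could not reveal. That limits any claim about exact firing rates, but you are asking about relative inferred activity, so I would not require electrophysiology before starting.

I am more troubled by what happens to a cell that barely fires. Suite2p's usual detection finds groups of pixels that fluctuate together, so a silent neuron generally receives no region of interest and disappears from the dataset instead of contributing a low value. Many CA1 pyramidal cells are nearly silent on a given track. If deletion silenced half the normally active cells and spared the rest, the detected knockout cells could look just like their neighbours, despite a large population difference. Blinding cannot restore missing cells, and the control mice would not expose a loss that depends on deletion. Adding regions from the GFP image alone would create the opposite bias, because quiet cells would then be recovered in only one group.

I would support going ahead with one change, which is to define both populations anatomically from the registered mean red image, regardless of activity, and assign GFP status afterwards. Cells with no detectable events should stay in the comparison, which resting jRGECO1a fluorescence should allow in most cases. I am fairly confident that activity-based detection risks shrinking or hiding the difference you want to measure, although I cannot predict by how much. The rest of the design can stand.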